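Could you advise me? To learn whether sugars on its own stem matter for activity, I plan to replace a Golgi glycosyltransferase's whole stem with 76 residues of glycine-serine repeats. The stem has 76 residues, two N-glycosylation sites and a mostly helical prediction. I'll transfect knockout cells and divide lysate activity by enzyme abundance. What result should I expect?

Uneven expression is the usual worry, but your normalization covers that. I'm more concerned that the edit is broader than the question, because whatever else it disturbs gets counted toward the feature you meant to remove. Trimming a long predicted secretion signal from a fungal protein can likewise abolish its recognition by a plant, possibly by taking useful residues too.

Your swap removes sugars, but also turns a compact helix into a chain with over twice the maximum reach. Activity could fall, perhaps by half, even if those sugars and the surrounding sequence are dispensable.

Keeping 76 residues doesn't keep the length. Overlong linkers can fail just as very short ones do, while one about half as long can work fully. Your enzyme's optimum needs testing, so order 4, 42 and 76 residues and interpret whichever performs best against wild type. A single full rescue would show that activity here needs neither the stem's sugars nor its sequence.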